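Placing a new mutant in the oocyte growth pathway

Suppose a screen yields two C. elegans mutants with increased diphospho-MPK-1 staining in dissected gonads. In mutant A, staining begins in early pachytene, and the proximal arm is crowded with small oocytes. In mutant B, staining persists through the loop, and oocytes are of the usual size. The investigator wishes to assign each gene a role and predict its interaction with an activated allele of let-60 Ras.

Only A resembles excess Ras activity, whose small oocytes are ascribed to early activation and hastened meiotic progression. B resembles loss of rskn-1, which suppresses activated Ras and enhances weak mpk-1 despite its added loop signal. Grouping the mutants by brightness could thus reverse a prediction. Because the rskn-1 evidence is largely qualitative, each resemblance must be tested.

Begin by confirming the patterns in pooled gonads, identified by prior labeling with different marker antibodies and imaged at one wild-type exposure. Record early pachytene, midpachytene, loop and proximal oocyte signals individually.

Next comes the decisive step: introduce each mutation into activated let-60 and weak mpk-1 backgrounds, comparing all genotypes at 20 and 25 °C. Loss of a positive factor eases the Ras phenotype and deepens the mpk-1 phenotype. Loss of an inhibitor does the opposite. Corroborate the assignment with HTP-1 phosphorylation.

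Familiar genes deserve equal care. Laboratories reach opposing conclusions about germline signaling in lip-1 mutants, even with one allele, so examine the particular region and output in question.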